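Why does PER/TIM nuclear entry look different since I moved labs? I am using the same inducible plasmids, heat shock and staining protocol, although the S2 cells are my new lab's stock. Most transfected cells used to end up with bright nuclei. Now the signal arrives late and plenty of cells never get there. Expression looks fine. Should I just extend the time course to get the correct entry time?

Test the new cells' import capacity before adding hours. PER rides into the nucleus with TIM, which depends on importin α1, and S2 stocks appear to differ in how much they make. A longer experiment cannot distinguish that shortage from a regulated delay. The explanation rests on limited evidence, but it is easy to check.

Split your wild-type transfection in two. Add a constitutive importin α1 plasmid to one half and equal empty vector to the other. Use full-length importin, as versions lacking the importin-β-binding domain bind TIM well but import poorly. Induce about two days later, then collect hourly from zero to four hours and again at six and eight. Count 100 or more cells per condition blind, without pooling uniform and nuclear cells. Blot for endogenous importin α1 too.

If supplementation brings entry forward or raises the final nuclear fraction, capacity is limiting. Run future comparisons in that one stock, with and without importin. Avoid calling either lab's lag the circadian delay without checking neurons, because extra importin apparently leaves the fly's period unchanged.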